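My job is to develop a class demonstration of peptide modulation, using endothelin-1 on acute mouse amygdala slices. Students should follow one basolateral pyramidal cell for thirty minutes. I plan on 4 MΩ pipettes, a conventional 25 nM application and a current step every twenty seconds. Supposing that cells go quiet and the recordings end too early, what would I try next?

I'd be losing the response and the recording together, under a strong treatment. Excess exposure can incapacitate a preparation while appearing merely to inhibit it. I'm reminded of liver flukes given prolonged, concentrated hydroxyurea: their supposedly paused stem cells haven't restarted days later, and may be dead.

My slices contain vessels, which nanomolar endothelin-1 constricts, probably pulling tissue away from the electrode. I could end up presenting a failing recording to the class as neuronal receptor signaling.

So I'd disregard the silence and drop below the vascular threshold. I'll try 200 pM on a fresh slice, diluting 100 nM stock 1:500. I want an unchanged vessel, series resistance within 15% for the half hour, and firing that is reduced but still present. If the vessel narrows, I'll halve the dose.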